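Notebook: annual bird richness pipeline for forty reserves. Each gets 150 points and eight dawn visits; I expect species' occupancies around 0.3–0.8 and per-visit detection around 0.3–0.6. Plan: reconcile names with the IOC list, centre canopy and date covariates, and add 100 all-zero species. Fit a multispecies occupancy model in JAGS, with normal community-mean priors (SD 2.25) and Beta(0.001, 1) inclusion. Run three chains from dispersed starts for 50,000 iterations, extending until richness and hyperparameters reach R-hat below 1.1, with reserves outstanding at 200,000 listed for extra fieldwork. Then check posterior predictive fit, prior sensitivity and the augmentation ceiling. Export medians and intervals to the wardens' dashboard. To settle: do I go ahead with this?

It helps to work out how much these surveys could miss. At the low end of your expectations, a species occupies 30% of points and has roughly a 94% chance of detection over eight visits where present. That gives roughly a 28% chance of a record at each point, so the chance of missing it at all 150 is vanishingly small. Even allowing for spatial dependence, the model should put nearly all its weight on the observed richness.

One hundred augmented species is therefore ample. The inclusion prior favours few additions, but the data already point that way, and an SD of 2.25 comfortably covers your expected means on the logit scale. Rare or nocturnal birds could fall outside the modelled community, but that limits what dawn surveys describe without invalidating the fit.

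The difficulty lies in the stopping rule. R-hat compares variation between chains with variation within them. If richness equals the observed count in every draw, both are zero and the statistic is undefined. If one chain briefly admits an extra species, some versions can stay above 1.1 even though the chains agree for all practical purposes. Depending on how the code handles this, it could halt or run to 200,000 iterations and list the reserve for extra fieldwork. You would then be sending people to the reserves whose inventories are most complete, and further visits would not cure it. Your later model checks would not correct that list.

I would go ahead with one change, to the stopping rule. Keep R-hat for the continuous hyperparameters, but when richness is constant or nearly so, accept it if the chains agree on the probability of any unseen species, and recommend fieldwork only where that probability is appreciable in a converged fit. Given your expected rates, I am quite confident that the present rule risks false alarms.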